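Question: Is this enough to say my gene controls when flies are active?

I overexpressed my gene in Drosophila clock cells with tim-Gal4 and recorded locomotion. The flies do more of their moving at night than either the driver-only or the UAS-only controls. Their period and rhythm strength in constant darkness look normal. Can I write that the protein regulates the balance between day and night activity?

Best answer: Not yet. Even an unrelated protein expressed with tim-Gal4 can shift that balance while sparing period and rhythm strength. Neither of your controls makes a Gal4-driven protein, so neither can reveal this.

Cross tim-Gal4 to UAS-lacZ and UAS-luciferase in a matched background, and record them alongside your flies and all parental controls. For each fly, calculate (D − N)/(D + N) from mean day and night activity. Claim specificity only if your protein differs consistently from both unrelated proteins and its parental controls. If they reproduce the shift, report no evidence of a specific effect.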